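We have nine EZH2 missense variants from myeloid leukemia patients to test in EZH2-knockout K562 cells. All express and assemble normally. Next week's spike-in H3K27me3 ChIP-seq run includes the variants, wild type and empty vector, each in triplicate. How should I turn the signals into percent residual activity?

Add a catalytically dead rescue, such as Y731F (check your isoform's numbering), and define it as 0%. Verify that it expresses and assembles like the others. For each replicate, divide the variant-minus-dead signal at fixed target regions by the wild-type-minus-dead signal and multiply by 100.

Losing EZH2 can raise EZH1, while restoring EZH2 protein, working or not, lowers it again. Empty vector can thus set the floor too high and hide real residual activity. The EZH1 link is only correlative and the gap has no established size, so report empty vector separately to measure yours.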